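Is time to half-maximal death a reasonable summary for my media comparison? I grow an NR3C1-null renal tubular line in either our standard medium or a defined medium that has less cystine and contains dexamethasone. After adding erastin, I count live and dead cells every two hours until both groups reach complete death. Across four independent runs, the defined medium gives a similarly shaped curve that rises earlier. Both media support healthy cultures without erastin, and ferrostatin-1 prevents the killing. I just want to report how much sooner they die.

Yes, that summary suits your experiment.

Dexamethasone with erastin can make a single number misleading when the steroid has two opposing actions. In tubular cells it can lower glutathione and hasten early death, yet protect later, apparently by inducing ferritin and restricting labile iron. The curves can then cross. That late protection requires the glucocorticoid receptor, however, and NR3C1 is the gene encoding it. Your cells lack the receptor, and you have already followed both groups to completion. You can read the shift as earlier death and analyze it in the ordinary way.

1. Calculate the dead fraction in each well at each time as dead cells divided by live plus dead cells.

2. Average technical wells within each medium and run. Your sample size is the four independent runs.

3. Fit a sigmoid to each medium in each run, for example D(t) = b + (p − b) / (1 + exp(−k(t − t50))). Here b is baseline death, p is the plateau, k is steepness, and t50 is the time halfway between baseline and plateau. Inspect the residuals to check the fit.

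4. Subtract the defined-medium t50 from the standard-medium t50 within each run. A positive difference means earlier death in defined medium.

5. Report the mean difference with its 95% confidence interval. For four pairs, this is the mean ± 3.18 × s/2, where s is the standard deviation of the differences. Use a paired t test if you need a P value.

6. Show the curves alongside the erastin-free and ferrostatin-1 controls.

Attribute the shift to the medium as a whole. Lower cystine is a plausible explanation, but you would need to restore it to the standard concentration to test that. For the question you asked, the data you have are sufficient.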